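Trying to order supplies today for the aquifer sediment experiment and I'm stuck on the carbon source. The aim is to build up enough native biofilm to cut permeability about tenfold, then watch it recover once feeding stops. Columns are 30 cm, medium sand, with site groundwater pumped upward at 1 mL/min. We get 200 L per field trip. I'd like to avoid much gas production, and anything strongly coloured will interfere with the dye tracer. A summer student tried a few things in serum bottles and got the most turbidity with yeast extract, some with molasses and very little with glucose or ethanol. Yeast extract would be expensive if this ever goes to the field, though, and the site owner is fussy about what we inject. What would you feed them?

I'd order sodium acetate, plus ammonium chloride and potassium phosphate. Acetate is cheap, colourless, non-fermentable and widely used in field injections. Your bottles probably lacked nitrogen or phosphorus, which yeast extract supplies and glucose and ethanol don't. Flowing groundwater keeps replenishing both, so it may supply enough by itself. Run one column without the salts to see whether you could inject less on site.

Start at about 70 mg/L sodium acetate, 8 mg/L ammonium chloride and 2 mg/L KH2PO4 in aerated groundwater. Skip nitrate, which generates nitrogen gas. Each column uses 10 L a week, so one trip covers four columns for five weeks.

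Add sterile concentrate just before the inlet so you don't clog the tubing instead. Expect clogging over several weeks, mostly in the first few centimetres, so put a pressure tap there.

If head loss hasn't risen after three weeks, add 1 to 2 mg/L yeast extract, or try sucrose with the same salts, which often gives more slime but risks gas.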